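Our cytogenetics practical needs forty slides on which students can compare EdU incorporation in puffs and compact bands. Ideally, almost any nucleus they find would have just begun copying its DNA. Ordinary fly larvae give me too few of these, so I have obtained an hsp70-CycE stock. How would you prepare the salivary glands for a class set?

Most people would shock at 37 °C and wait until everything labels, but your students would then find a jumble of stages. Cells probably escape that temperature's transcription block at different speeds. Use 35 °C for half an hour, which makes them start nearly together. Choose larvae just short of pupation, when their own replication rounds are mostly over. Dissect and label 70–90 minutes after heating ends, favoring 90 so that nearly every nucleus is usable. Stocks can differ, so inspect a few slides for early patterns before making all forty.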